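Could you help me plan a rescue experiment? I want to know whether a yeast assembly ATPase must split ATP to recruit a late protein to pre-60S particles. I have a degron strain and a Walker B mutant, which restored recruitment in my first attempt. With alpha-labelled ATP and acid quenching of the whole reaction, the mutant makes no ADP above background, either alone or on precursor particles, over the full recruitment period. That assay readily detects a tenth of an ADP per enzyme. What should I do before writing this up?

You can run a standard rescue and read it in the usual way. Rescue misleads when a mutant has been called dead from phosphate release or autophosphorylation, since it might still split one ATP and keep the products. Your acid quench frees bound ADP, your assay detects well under one turnover, and you included the particles. That explanation is therefore already excluded.

1. Put wild type, the mutant and an empty vector into the degron strain, using the native promoter for both genes. Confirm by immunoblot that the two proteins are expressed at similar levels.

2. Induce degradation and verify that the endogenous ATPase is gone. The empty-vector culture must show a clear recruitment defect, or leftover enzyme could explain the rescue.

3. Allow time for new particles to form, then purify them from all three cultures through the same independent assembly factor. Using one bait keeps the populations comparable.

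4. Measure the late protein in each preparation and divide its signal by that of a core particle protein. Keep both signals within the linear range of detection.

5. Calculate fractional rescue from those ratios as (mutant − empty vector)/(wild type − empty vector). Repeat with independent cultures, and include early time points so that an endpoint does not hide slower recruitment.

6. Blot for the ATPase in the same preparations, again normalising to the core protein, to confirm that the mutant reaches the particles. Record growth separately, because recruitment could succeed while a later step fails.

If the mutant reproducibly matches wild type, write that ATP cleavage by this enzyme is dispensable for recruiting the late protein, and show your ADP measurement beside the rescue. Keep the claim to that step. Walker B mutants usually still bind ATP, so the result makes no claim about whether binding is needed. You need no further hydrolysis experiments.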